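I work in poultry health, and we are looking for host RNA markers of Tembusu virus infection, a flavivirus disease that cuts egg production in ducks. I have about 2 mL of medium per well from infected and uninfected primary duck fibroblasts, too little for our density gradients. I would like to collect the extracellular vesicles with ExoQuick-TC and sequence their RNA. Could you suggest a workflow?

ExoQuick will bring down virions too, costing you reads and possibly adding host RNA that never belonged to vesicles. Flavivirus particles tend to tolerate heat less well than vesicles do, so you can open them selectively and digest their contents. You need both treatments, since RNase cannot enter intact virions and heating alone leaves some viral RNA.

Process infected and uninfected wells identically:

1. Clarify at 5,000 × g for 1 hour at 4°C.
2. Add RNase A to 1 U/mL without detergent, then hold at 56°C for 1 hour.
3. Remove denatured protein at 3,000 × g for 15 minutes at 4°C.
4. Precipitate the supernatant, drain the pellet thoroughly, and lyse it directly in strong denaturant.

Support for this comes from West Nile virus, so try it on spare duck medium first. Compare untreated, heated, and heated-plus-RNase pellets by plaque assay and viral RT-PCR. Proceed if both assays go from positive without treatment to negative with full treatment, and intact, RNA-containing vesicles remain. Keep your usual containment until inactivation is confirmed.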